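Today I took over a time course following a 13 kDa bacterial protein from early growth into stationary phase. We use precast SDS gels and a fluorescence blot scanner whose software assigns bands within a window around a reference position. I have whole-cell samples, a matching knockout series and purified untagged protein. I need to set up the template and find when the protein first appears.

I will centre the window on purified protein added to knockout lysate before sample buffer, matching the samples' cell load and approximate signal. Lysate can slow small proteins, so a window centred on pure protein could miss real expression. My first gel will carry pure protein, the mixture, time points and plain knockout together. I will count bands that track the mixture and are missing from the knockout. A shift is unproven for this protein, so I will compare the two standard lanes and size the window from repeats.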